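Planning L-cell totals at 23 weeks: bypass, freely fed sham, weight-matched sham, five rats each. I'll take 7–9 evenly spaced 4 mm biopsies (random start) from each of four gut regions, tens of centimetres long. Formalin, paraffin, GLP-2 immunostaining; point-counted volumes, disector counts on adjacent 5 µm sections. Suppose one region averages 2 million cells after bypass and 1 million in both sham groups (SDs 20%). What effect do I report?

The count responds to GLP-2-immunoreactive cells present in one section and absent from its neighbour. In intestinal epithelium, these are L-cells. Larger cells yield more profiles, but the disector counts each once, so enlargement alone would leave the totals equal. Greater peptide content could make faint cells detectable, but half the sham cells would have to be missed to produce this result, which is unlikely for well-stained, granule-rich cells.

Sampling only a tiny fraction of the gut might seem another source of a false difference. However, precision depends on the number and placement of samples and the cells counted, rather than the fraction examined. Evenly spaced biopsies with a random start cover the longitudinal gradient without bias, and their sampling error is already included in the 20% SDs. The standard error of the difference is about 0.2 million, against a difference of 1 million.

Paraffin shrinkage can affect absolute totals if density and reference volume refer to different processing states. Shared shrinkage cancels in the ratio, and a twofold difference between identically processed groups is implausible.

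The effect to report is a doubling of total L-cell number in that region at 23 weeks: about 1 million extra cells, or a 100% increase over either sham group, with a rough 95% interval of 1.5- to 2.7-fold. The weight-matched shams indicate that weight loss alone does not explain it. Reporting mucosal volume and cell density alongside will show how much of the increase accompanies tissue growth.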